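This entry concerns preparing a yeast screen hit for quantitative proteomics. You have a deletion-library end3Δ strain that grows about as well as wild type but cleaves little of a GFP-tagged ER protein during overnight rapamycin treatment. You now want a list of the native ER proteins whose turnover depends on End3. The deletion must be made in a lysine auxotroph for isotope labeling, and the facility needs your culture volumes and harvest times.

The usual approach is to remake the deletion and scale up the 16-hour treatment, but this assumes that the library strain's health will carry over. Fresh end3Δ cells die extensively under these conditions, and a robust library copy is probably suppressed. Your protein list would be confounded by death, and larger flasks would contain the same dead fraction. Deleting both type I myosins or inhibiting Arp2/3 overnight causes the same trouble.

Work through these steps before booking the instrument.

1. Spot fresh deletions beside the library strain and parent at permissive and high temperatures. Suspect suppression if only the fresh ones are temperature sensitive. This is an inference from growth, and library copies may differ.
2. Measure viability in small cultures early and late in treatment, because the extent of death is not well quantified. Retain the overnight harvest only if fresh cells remain viable.
3. If they die, switch to auxin-inducible degradation of End3 together with Pan1 in cells expressing TIR1. Add 250 µM auxin 90 minutes ahead of 200 ng/mL rapamycin, and verify that both proteins disappear.
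4. Test End3's role by imaging at zero and three hours. Calculate 100 × (Atg11 puncta colocalized with Atg40)/(all Atg11 puncta). This roughly triples in controls and rises less with a defect. Run a vehicle control and an auxin-treated strain without degrons.
5. Move the overnight proteomics to milder pathway mutants, such as myo5Δ, scs2Δ scs22Δ or osh2Δ osh3Δ. ER degradation is too slow for a three-hour harvest to substitute. First confirm their defect at 16 hours as free GFP divided by free plus fused GFP, normalized to wild type.
6. Measure Pho8Δ60 activity to exclude a general autophagy failure.

Report the resulting proteins as dependent on the genes you actually deleted. The imaging connects End3 only to an early step.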